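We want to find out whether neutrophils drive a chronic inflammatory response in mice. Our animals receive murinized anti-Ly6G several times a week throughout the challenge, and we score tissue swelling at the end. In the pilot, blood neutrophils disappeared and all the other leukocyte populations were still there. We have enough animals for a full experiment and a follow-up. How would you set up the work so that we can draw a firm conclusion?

Design it to detect populations that grow, since your pilot asked only whether they survived. Murinized anti-Ly6G can raise monocytes, which could either stand in for the missing neutrophils or alter swelling themselves.

Include challenged animals given a matched isotype. Bleed before treatment, a day after every injection and just before the next, then collect the affected tissue. Identify neutrophils using CD11b and intermediate Ly6C, excluding eosinophils and monocytes, because bound antibody hides Ly6G. Express neutrophils and monocytes per microliter and per fixed amount of tissue, and estimate treated-to-control ratios with confidence intervals.

You need lasting neutrophil loss with no material monocyte change at either site. A broad interval leaves that unproven. If both conditions hold, one regimen suffices.

If monocytes increase, spend your follow-up on rat 1A8 and its own control, repeating every count. It is weaker and may not always spare monocytes, so keep genetic neutropenia in reserve. Trust a result shared by both regimens, provided each substantially lowered tissue neutrophils. An effect confined to rat antibody suggests compensation, while one confined to murinized antibody stays unresolved.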